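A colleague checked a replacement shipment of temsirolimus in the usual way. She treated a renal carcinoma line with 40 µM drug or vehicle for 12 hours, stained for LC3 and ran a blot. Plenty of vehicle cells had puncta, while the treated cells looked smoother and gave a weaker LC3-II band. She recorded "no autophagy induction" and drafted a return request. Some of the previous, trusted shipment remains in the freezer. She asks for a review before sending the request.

Hold the request, because this is how active drug can look in these cells. The punctate vehicle cells suggest high basal autophagy. Autophagy both makes and destroys LC3-II, so its level is roughly the formation rate divided by the clearance rate constant. If the inhibitor accelerates clearance more than formation, the signal falls while flux rises.

The most important omission was the trusted shipment. Evidence for this fall comes from one line at a high dose, so she needs to establish the direction herself.

1. Run the trusted shipment at 40 µM for 12 hours, keeping medium and subconfluent density constant. Derive limits from treated/vehicle ratios in at least three independent runs.
2. Test both shipments using vehicle, drug, 40 µM chloroquine, and drug plus chloroquine. Monitor viability, since the combination can kill cells by 18 hours.
3. Fix in methanol, score at least 200 cells per condition, and report the percentage with more than 20 puncta.
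4. Blot for LC3-II relative to actin and phospho-S6 relative to total S6. Judge phosphorylation without chloroquine, which can partly restore it.
5. Discard the run if the reference fails or chloroquine alone causes no accumulation.
6. If the reference clears LC3, pass the replacement when both LC3 measures fall below vehicle and within the reference range, chloroquine prevents the fall, and phospho-S6 is lost. Unchanged or increased LC3 then means quarantine and retesting. If the reference raises LC3, set the limits around that rise.

Her weaker band alone cannot pass the shipment, since reduced formation or cell loss could also explain it. To claim increased formation, she should look for more LC3-II with drug plus chloroquine than with chloroquine alone, using the blot because the punctate percentage saturates. A pass at a saturating dose shows activity, while potency needs a dilution series with a phosphorylation readout.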